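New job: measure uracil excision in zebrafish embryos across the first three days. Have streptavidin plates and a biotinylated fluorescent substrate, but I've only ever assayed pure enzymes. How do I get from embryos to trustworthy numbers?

I'd make native whole-embryo extracts and measure initial cleavage rates per µg of protein. First check that the uracil lies between the biotin and fluorophore on the same strand, so cleavage releases the label.

1. Collect 30 to 50 embryos per pool at about 3, 6, 24, 48 and 72 hours, raised at 28.5°C, from at least three independent clutches.
2. Dechorionate, deyolk by pipetting in cold calcium-free Ringer's, pellet gently and snap freeze. Yolk otherwise dominates early protein measurements.
3. Homogenise on ice in 100 µl of 20 mM HEPES pH 7.5, 150 mM KCl, 1 mM EDTA, 1 mM DTT, 10% glycerol, 0.1% NP-40 and protease inhibitors. Spin at 16,000 g for 15 minutes, measure protein by Bradford and store single-use aliquots at −80°C.
4. Bind about 1 pmol of substrate per well and wash. Pilot 0.5 to 10 µg of extract for 10 to 60 minutes at 28.5°C in HEPES buffer with about 50 mM KCl, 5 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA. EDTA suppresses most nucleases but spares glycosylases. Include herring sperm DNA in every sample and control, starting at 1 µg/ml. Without competitor, active extract can look inactive while pure enzyme works, probably because DNA-binding proteins cover the substrate. Embryo extracts may need a different amount, so titrate it at your highest load and use the lowest concentration giving maximal cleavage without inhibiting pure UDG.
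5. Wash, cleave abasic sites with excess endonuclease IV in its own buffer, then wash warm enough to melt off the cut fragment and read retained fluorescence.
6. Choose conditions giving roughly 10 to 30% cleavage, where doubling the extract doubles the rate.

Every plate needs buffer-only wells, excess UDG to define complete cleavage, and a pooled reference extract. Also run a matched uracil-free substrate with each extract, since nuclease damage mimics excision. Adding Ugi shows how much activity comes from UNG.

Report activity per embryo as well as per µg, because cell number and composition change enormously. Mix early and late extracts once to check that their activities add up, which exposes inhibition by residual yolk. If the uracil-free control loses much signal, switch to a denaturing gel, where specific product is distinguishable from degradation.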